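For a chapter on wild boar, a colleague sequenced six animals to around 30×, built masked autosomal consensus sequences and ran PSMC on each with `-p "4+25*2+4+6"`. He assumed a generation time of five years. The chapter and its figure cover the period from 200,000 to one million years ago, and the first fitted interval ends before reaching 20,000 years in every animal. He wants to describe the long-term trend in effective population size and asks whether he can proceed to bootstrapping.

Most people would keep the standard pattern for all six animals and bootstrap it, and that is the right course here.

More work is needed when a conclusion depends on the young end of a PSMC curve. There, a single interval can be inflated into a false peak, and splitting the first interval can either remove or produce one, depending on the genome. In that situation one compares unsplit and split runs and selects the least spiky for each individual. This chapter, however, begins 40,000 generations back, at more than ten times the age of the first interval's boundary. The affected part of the curve does not enter the argument, so he can finish in the ordinary way.

1. Confirm that the consensus filters excluded poorly supported calls and unusual depths. Limits of about one third and twice the mean depth are customary, which here means 10× and 60×.

2. Use `splitfa` to break each input into segments, and run about 100 replicates per animal with `psmc -b`. Keep the same pattern and options as in the original fit.

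3. Scale all runs with the same generation time and per-generation mutation rate, and draw each main curve over its replicates for the stated period.

4. Compare the six animals and describe the broad trends that their replicates support. Mention that population structure can shape these curves as well as changes in numbers.

5. Report the filters, the pattern and the sources of both scaling values.

The scaling deserves most of his remaining attention. Dates are proportional to generation time divided by mutation rate, so borrowing a rate that is double the true value would move an event from 800,000 to 400,000 years ago. Bootstrapping does not capture that uncertainty. He should show how the dates shift across plausible values before linking any trend to a particular glacial period.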